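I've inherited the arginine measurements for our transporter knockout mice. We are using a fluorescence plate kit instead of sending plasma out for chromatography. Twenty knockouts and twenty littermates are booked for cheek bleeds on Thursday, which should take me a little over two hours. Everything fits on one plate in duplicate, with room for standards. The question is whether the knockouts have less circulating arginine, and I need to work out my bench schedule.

The natural first thought is to bleed everyone, keep the tubes cold and spin them together. But mouse blood can lose four fifths or more of its plasma arginine during two hours on ice, ending below 20 µM while ornithine climbs above 150 µM. Arginase probably does this, and a clean-looking sample is no assurance. My standard curve could be perfect while the kit faithfully measured the leftovers.

What I really need is a centrifuge within arm's reach. I'll stagger the mice, mixing genotypes, so that every EDTA tube is spun straight away. The plasma gets snap-frozen and moved to −80°C, with draw and freezing times written down. On assay day, I'll thaw a few at a time and promptly remove protein by a kit-compatible method, since plasma carries arginase too.

This kit won't show me the telltale ornithine rise, so I'll save aliquots for checking suspiciously low readings. The warning rests on limited observations, and I don't know how our strain behaves. Before allowing any wait, I'd compare held and immediately spun halves of several draws from each genotype.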